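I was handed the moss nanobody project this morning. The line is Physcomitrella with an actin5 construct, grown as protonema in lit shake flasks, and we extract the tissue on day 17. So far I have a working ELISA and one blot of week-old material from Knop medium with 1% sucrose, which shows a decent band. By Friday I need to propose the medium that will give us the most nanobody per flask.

My instinct is to keep the sucrose, but that blot is too early to justify it. With this host and promoter, a sucrose culture can look normal at one week and have almost no product by our harvest day. Switching to 1% glucose would probably cost most of the product too, without useful extra growth.

I'll therefore propose sugar-free Knop with microelements and 1 g/L MES, pH 5.5, inoculated at about 100 mg dry weight per litre. Half the flasks will get 10 µM 1-naphthaleneacetic acid, since this auxin can raise product per gram severalfold. Sugar and auxin both bring on caulonema while pushing product in opposite directions, so I can't pick a winner under the microscope.

I need at least three flasks per condition, with biomass, nitrate and ELISA readings on days 7, 10, 14 and 17. I'll rank them by nanobody per gram fresh weight times harvested fresh weight.

The evidence against sugar is narrow, and our protein could differ. Three sucrose flasks alongside, followed through day 17, will check that.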